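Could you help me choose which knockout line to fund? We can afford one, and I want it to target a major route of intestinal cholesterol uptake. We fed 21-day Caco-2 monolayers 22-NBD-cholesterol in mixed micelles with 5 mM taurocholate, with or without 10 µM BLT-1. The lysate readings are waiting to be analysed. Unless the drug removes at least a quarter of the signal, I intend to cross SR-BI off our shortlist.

Applying that cutoff would probably discard SR-BI even if it carries much of the cholesterol. Under your conditions, BLT-1 leaves NBD fluorescence at roughly the vehicle level while removing over 60% of 21-methylpyrenyl-cholesterol uptake. Repeating the plates would only make a misleading answer more precise.

1. Hold the order and obtain the pyrene analogue or radiolabelled cholesterol.
2. Confirm that the tracer needs its carrier. Give 5 µM for three hours in lipid mixtures with 2 or 5 mM taurocholate. Pyrene uptake should be upwards of tenfold greater at 5 mM.
3. Repeat the inhibition with NBD alongside, and size the deciding experiment from the new tracer's effect and variance.
4. Apply your cutoff to that tracer.

Keep NBD as a passive reference only after checking its behaviour with carriers, ezetimibe and SR-BI or NPC1L1 knockdown. Its uptake can drop in Caco-2 at 50–100 µM ezetimibe, and in mouse macrophages lacking SR-BI. Findings vary between groups, so verify the contrast between probes before spending the money.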